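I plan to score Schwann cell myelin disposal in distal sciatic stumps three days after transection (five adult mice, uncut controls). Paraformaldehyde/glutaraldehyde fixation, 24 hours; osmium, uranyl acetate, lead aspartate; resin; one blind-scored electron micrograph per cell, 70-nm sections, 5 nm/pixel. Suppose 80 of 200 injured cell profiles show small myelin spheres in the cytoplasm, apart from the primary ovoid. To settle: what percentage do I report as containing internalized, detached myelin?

The first question is whether preparation could create the spheres. Aldehydes crosslink protein but stabilise lipid poorly, so myelin can split or vesiculate before osmium secures it. Osmium penetrates compact myelin slowly, and dehydration solvents and resin can extract whatever remains unfixed and shrink the tissue. Uranyl acetate and lead aspartate add contrast and can precipitate, but precipitates lack lamellae at 5 nm per pixel. These effects could add some false profiles, particularly in fragile degenerating myelin. They are unlikely to account for 80 cells if the uncut nerves are well preserved and the spheres are compact and multilamellar.

The more consequential step is cutting the section. Besides making the tissue thin enough to image, the knife removes every connection lying above or below a 70-nm slice. A myelin ovoid is many micrometres long, and its collapsing sheath forms folds, loops and protrusions. A fold cut across its tip appears as a closed ring surrounded by cytoplasm, just like a detached sphere. Even a body one micrometre wide spans about fourteen sections, and its connecting neck may appear in only a few. Since folding is prominent three days after transection, attached folds could account for a large share of the positives, possibly most. Uncut controls cannot correct for this because the folding itself increases with injury, and blind scoring cannot recover a missing plane.

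The same thin sampling also misses truly detached spheres elsewhere in these very long cells. Consequently, 80 of 200 is neither an upper nor a lower bound on the fraction of cells containing them.

No percentage for internalized, detached myelin can be reported from these images. The supported statement is that 40% of injured Schwann cell profiles showed myelin figures apparently separate from the primary ovoid in a single section. Establishing detachment requires serial sections or volume electron microscopy, following each sphere through its full extent. The heavy-metal staining already planned should suit serial block-face imaging of the same blocks.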